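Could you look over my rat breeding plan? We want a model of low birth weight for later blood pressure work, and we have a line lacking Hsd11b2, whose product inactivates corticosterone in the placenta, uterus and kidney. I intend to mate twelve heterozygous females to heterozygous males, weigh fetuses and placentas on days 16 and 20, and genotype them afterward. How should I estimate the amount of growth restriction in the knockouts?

Add wild-type females mated to wild-type males before you start. Use your own colony, match age and parity, and run them alongside the carriers for both days.

Your enzyme governs hormone exposure during pregnancy, so a carrier mother or deficient neighboring placentas might restrict even the wild-type fetuses. Measured against those siblings, a small knockout could look normal.

Keep the three intercross genotypes and the new controls as four groups. For each weight, calculate:

Total change = (knockout − wild-type sibling) + (wild-type sibling − control from wild-type parents).

Your present plan measures only the first bracket. Estimate both on each day separately, using cross, genotype, sex and litter size as predictors and litter as a random effect. The second bracket is replicated by dams, so check against pilot litter variance whether six per day in each cross is enough.

This concern rests on limited mouse evidence with Dio3, and your rats may differ. If the second bracket sits tightly around zero, siblings will do. If it departs from zero, check mating times and litter sizes and publish both baselines.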